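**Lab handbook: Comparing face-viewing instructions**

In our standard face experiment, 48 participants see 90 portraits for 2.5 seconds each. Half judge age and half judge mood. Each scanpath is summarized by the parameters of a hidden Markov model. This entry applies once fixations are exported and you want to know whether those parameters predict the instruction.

Run the entire analysis under at least ten fitting seeds and report every run. Initialization alone can move portrait-averaged accuracy across the significance threshold.

1. Record the seeds first, so results cannot influence your choice.
2. Rebuild every model per seed, because permuting labels on existing fits cannot expose fitting variability. Keep state number and order constant so features stay comparable.
3. Begin with the first principal component, since surplus features amplify leakage. Add others only through nested cross-validation.
4. Cross-validate each portrait, deriving scaling, components and classifier from training data alone. Scale both conditions together, or preprocessing reveals the labels.
5. Repeat step 4 for about 2,000 participant-level shuffles per seed to obtain p. Confirm that they average near 50%, because a much higher baseline suggests leakage.
6. List each seed's mean, median, shuffled baseline and p, so readers can judge stability. Label inconsistent significance fragile. Consistency does not count as replication.
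7. Analyze fixation counts and durations as well, because poor classification does not establish identical gaze.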